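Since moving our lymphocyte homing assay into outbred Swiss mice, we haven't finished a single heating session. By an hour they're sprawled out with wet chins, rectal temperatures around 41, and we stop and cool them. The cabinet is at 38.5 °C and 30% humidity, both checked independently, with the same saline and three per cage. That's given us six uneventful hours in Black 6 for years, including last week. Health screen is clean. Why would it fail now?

Most likely 38.5 °C is simply too hot for your Swiss mice. Body temperature settles about a degree above the cabinet in B6, but several degrees above it in some strains, so settings don't transfer. Size may contribute, as Swiss often weigh half as much again as B6, with less surface per gram for losing heat. Sprawling and saliva spreading at 41 °C mean real heat stress, and you were right to stop. Last week's B6 run largely clears the equipment.

1. Find a new setting with a few fresh mice. Start around 33.5 °C, since dropping a degree or two may not be enough. Measure every five minutes until stable, then every ten, and raise by half a degree only when core temperature levels off short of 39.5 °C. Remove any reaching 40.5 °C or sprawling.
2. Reduce the load per cage. Three Swiss produce considerably more heat than three B6, so try pairs, matched by weight, with wire lids and a thermometer inside the cage.
3. Consider activity and handling if spikes follow probing or scuffles. Habituate them beforehand, keep familiar cagemates together and use temperature chips if available.

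To distinguish these, plot the aborted runs' temperatures against weight, then compare pairs and trios in the pilot. Warmer air in the trios' cages implicates crowding. Scale saline to weight too, although that alone won't fix this.

Expect more spread in outbreds, and confirm a full six hours before committing labelled cells. If one setting won't hold everyone, run weight bands separately or use younger, lighter animals. Tell your vet about the aborted sessions before restarting.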